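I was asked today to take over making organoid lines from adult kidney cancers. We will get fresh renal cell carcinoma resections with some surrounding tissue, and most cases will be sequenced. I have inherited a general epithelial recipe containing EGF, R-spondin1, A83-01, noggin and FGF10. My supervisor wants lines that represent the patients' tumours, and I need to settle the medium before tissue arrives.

What catches my eye is R-spondin1 and A83-01 going onto tissue cut from a kidney. Some normal tubule cells will probably come along, and both additives help them, whereas the carcinoma generally manages without. I could end up with thriving cultures of the wrong cells. I'll exclude both from day one, and noggin and FGF10 can go as unnecessary.

I'm tempted to drop EGF too, since VHL loss drives autocrine EGFR ligands. But most of these tumours still need it supplied, so it stays at 50 ng/mL. Sequencing cannot choose my medium.

I'll let the cells decide. Several tumours and their surrounding kidney will go, at equal density, into the inherited recipe and each single-factor omission. On day fourteen I'll express counts relative to each sample's complete-recipe wells, noting shape too. I want omissions that hurt normal cultures and spare tumours.

Then I'll passage with those omissions combined, in case of redundancy. I don't know how much protection this gives a mixture, so I'll compare histology, copy number and mutant allele fractions with the original tissue.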